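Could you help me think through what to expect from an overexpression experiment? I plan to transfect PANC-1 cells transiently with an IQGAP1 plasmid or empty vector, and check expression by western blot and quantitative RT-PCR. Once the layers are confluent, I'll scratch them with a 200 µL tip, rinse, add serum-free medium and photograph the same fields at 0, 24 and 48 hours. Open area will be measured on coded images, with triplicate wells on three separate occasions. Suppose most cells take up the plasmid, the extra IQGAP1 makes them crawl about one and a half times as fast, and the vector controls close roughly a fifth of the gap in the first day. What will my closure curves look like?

Closure depends on how far the two edges advance, so for scratches of similar width, a 1.5-fold increase in crawling speed should give about 1.5 times the area covered. With most cells transfected, the edge should behave largely as an overexpressing population.

Cell division could contribute, since IQGAP1 can influence growth signalling and serum withdrawal does not completely arrest PANC-1 cells. However, these cells take roughly one and a half to two days to double even in serum, and confluence and serum-free medium slow them further. Matching the expected migration effect would require enough extra division to push the edges half as far again within the first day. A modest change in an already low division rate is unlikely to do that, although it could add a little to the difference by 48 hours.

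Transient expression could also fade. If the scratch is made a day or two after transfection, the final photographs fall on day three or four, when expression is usually declining but still present. This might narrow the speed advantage on the second day, but it would not remove the distance already gained.

The curves should therefore rise from zero and separate steadily, with IQGAP1 above the vector control. At 24 hours, closure should be about 20% for vector and 30% for IQGAP1. At 48 hours, rough expectations are 35–40% and 50–60%, with the lower figures applying if starvation slows the cells or expression wanes. Plotted as open area, the controls would run from 100% to 80% to about 60–65%, and the IQGAP1 wells from 100% to 70% to about 40–50%. Neither gap should close completely, so both time points will be informative, and the separation will mainly reflect faster migration.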